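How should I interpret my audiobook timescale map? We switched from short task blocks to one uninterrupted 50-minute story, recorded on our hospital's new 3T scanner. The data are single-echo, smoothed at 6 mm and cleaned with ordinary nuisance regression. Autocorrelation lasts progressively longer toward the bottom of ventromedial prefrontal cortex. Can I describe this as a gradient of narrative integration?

Best answer: Not yet. Poor signal beside the sinuses can act like slow noise, stretching autocorrelation into just such a gradient. Divide each voxel's mean, taken before denoising, by its temporal standard deviation to get temporal signal-to-noise ratio (tSNR). Labs disagree about this effect, so plot decay time against tSNR and look for a downward slope yourself. Regress out tSNR, do likewise in an independent dataset, preferably from another scanner, and correlate the residual maps. A gradient that replicates goes beyond tSNR, though it could still be an anatomical artifact.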